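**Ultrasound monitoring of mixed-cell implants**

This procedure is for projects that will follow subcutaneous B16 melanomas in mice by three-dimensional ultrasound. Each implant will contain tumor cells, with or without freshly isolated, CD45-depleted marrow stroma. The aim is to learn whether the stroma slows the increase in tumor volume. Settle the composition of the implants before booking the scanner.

1. Mix 10⁵ stromal cells with 10⁶ B16 cells. This ratio slows growth, whereas equal numbers help little and twice as much stroma as tumor gives control-like growth.
2. Include tumor-only mice and a 2 × 10⁶ stroma group from the same preparation, because laboratories get differing results.
3. Weigh tumors after the last scan, around two weeks. Smaller tumors at the low dose than in both other groups confirm the pattern.
4. If a stroma-rich implant shows nothing, extra cells may be hiding suppression. Hold B16 constant and reduce the stroma.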